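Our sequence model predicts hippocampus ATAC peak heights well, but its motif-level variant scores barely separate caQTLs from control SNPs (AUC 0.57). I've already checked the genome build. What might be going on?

My best bet is that many of your caQTLs aren't the causal variants, with motif-level scoring losing further signal. Predicting peak heights is also easier than predicting allelic effects, so the model needn't be broken.

1. Lead SNPs often just tag the causal one. Restrict to fine-mapped variants (inclusion probability above 0.5) inside the affected peak, or those within about 100 bp of its summit.
2. Motif scores miss flanking context and weak sites. Try the full model's log ratio of predicted alt to ref counts. Use absolute values for the AUC, since gains and losses otherwise cancel.
3. Controls may include real effects. Use well-powered, nonsignificant SNPs outside LD with hits, matched on allele frequency, peak strength and summit distance.
4. Pooling neuronal and glial peaks can dilute a cell-specific motif with matches where its factor is absent. Test each motif's disruption within each cell type's regions from a public hippocampal single-cell ATAC atlas, correcting across all tests. Restrict both caQTLs and controls, so ordinary motif content doesn't pass for genetic effects. This may reveal individual motifs without raising the overall AUC.
5. The model may rely on GC content or Tn5 bias, or miss cell-specific motifs in bulk hippocampus. Compare it with a GC-only baseline on distal peaks, and look for recognizable motifs in its attributions.

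The quickest test is to score all caQTLs and the fine-mapped subset both ways. Improvement in the subset implicates the labels, while improvement with full-model scores implicates the motif step. Also check direction among confident predictions, where agreement near 50% should prompt a check of effect allele coding.

If nothing helps, try ChromBPNet, ideally trained on cell-type pseudobulks from hippocampal single-cell ATAC.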